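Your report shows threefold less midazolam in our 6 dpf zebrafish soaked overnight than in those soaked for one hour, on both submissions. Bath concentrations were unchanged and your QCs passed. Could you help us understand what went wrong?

Most likely nothing went wrong, and the larvae cleared midazolam faster as the exposure went on. By 6 dpf, zebrafish have working CYP3A enzymes and glucuronidation, and their capacity can rise with both age and drug exposure. The parent drug can therefore peak early and then fall even in a constant bath. This does not happen with every drug or in every lab, so confirm it with the time course below. With the same result twice and passing QCs, I would treat the drop as real, although parent measurements alone cannot prove the cause.

The quickest check is to analyze any remaining extract and overnight bath for 1'-hydroxymidazolam and 4-hydroxymidazolam, with and without beta-glucuronidase treatment. A marked rise in metabolites relative to parent would support this explanation. The bath matters because larvae can excrete much of what they make.

The next possibility is a difference in collection. Midazolam can wash out during rinsing, so overnight groups that wait longer in clean medium will read low. Give every group three quick, ice-cold rinses, then remove the liquid and freeze immediately. Also check heartbeat and bath pH at the end, since unhealthy larvae give unreliable levels and a drift toward pH 6 reduces uptake of this weak base. Use 10 mM HEPES at pH 7.2 if it drifts, and lower the dose if the larvae look unwell.

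For your next submission, I would expose for 1, 3, 8 and 16 hours, staggering the starts so that all larvae are collected together at the same age. Use three pools of 10 to 20 per time, with matching bath samples. If the decline disappears, age or collection was probably responsible. If it persists, compare overnight groups with and without a tolerated dose of ketoconazole, starting around 1 µM. Restored parent levels would implicate CYP metabolism, though no change would not exclude direct glucuronidation.

If you simply need exposure to match a behavioral assay, measure at the time of that readout, and use the one-hour soak when you want the higher level.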